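To identify the sugar ending a chain, chemists add a selective enzyme and watch for trimming. But zebrafish egg chains can end in one galactose stacked on another, which a standard galactose-removing enzyme leaves untouched. Terminal galactose is then undercounted.

Fly geneticists find germ cells with an antibody against the protein Vasa. In hybrids, young germ cells may display only the other parental species' version, which the antibody ignores, and so seem to be missing. Both tools recognise less than their users mean to count.

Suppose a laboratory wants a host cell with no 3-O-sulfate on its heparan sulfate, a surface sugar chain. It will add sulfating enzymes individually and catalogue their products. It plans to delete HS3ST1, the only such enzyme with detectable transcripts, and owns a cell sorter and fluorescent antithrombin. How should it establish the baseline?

Antithrombin binds only some 3-O-sulfated patterns, leaving others as invisible as the stacked galactose or the second Vasa. Structures present all along could be credited to an added enzyme.

Lost antithrombin binding, even with no detectable transcripts, does not make a cell free of 3-O-sulfate. Limited evidence indicates that most can remain. The laboratory should digest purified chains with heparin lyases I and II and quantify the fragments by mass spectrometry against carbon-13 standards, including the four-sugar pieces that routine analysis skips. Each added enzyme should be credited only with increases above that measured baseline.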